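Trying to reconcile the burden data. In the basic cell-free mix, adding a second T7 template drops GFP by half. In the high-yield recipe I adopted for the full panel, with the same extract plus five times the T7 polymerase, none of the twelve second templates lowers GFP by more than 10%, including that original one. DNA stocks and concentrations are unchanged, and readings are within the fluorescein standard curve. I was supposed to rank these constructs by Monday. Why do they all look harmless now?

My best bet is that your original assay mostly measured competition for T7 polymerase, and the fivefold increase removed that bottleneck. If the high-yield recipe also supplies more energy substrate, NTPs or amino acids, those could contribute. A plateau could also hide competition: if GFP stops accumulating because of oxygen limitation, for example, slower reactions can catch up while staying within your standard curve.

Here is what I'd do before Monday:

1. Check any kinetic reads you already have. Compare slopes during the early, roughly linear rise. If the constructs separate there, you may already have a ranking.

2. Rerun all twelve in the basic mix, where you know competition is detectable. Use triplicates from one master mix, with GFP DNA fixed and competitors equimolar at the original dose. Include GFP alone, your original competitor, and a promoterless plasmid to control for added DNA. If extract allows, add a threefold higher dose to separate the mild constructs. Read every five to ten minutes.

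3. On the same plate, test GFP with and without the original competitor in basic mix with 5x polymerase, and in high-yield mix with 1x. If the drop follows low polymerase in both recipes, you have your explanation. If it follows the basic recipe, the other ingredients are responsible.

4. If you must use the high-yield recipe, lower its polymerase or raise competitor DNA until the original template halves GFP again, then run the panel there.

Rank by percentage reduction in GFP rate relative to the promoterless control, and call constructs tied where differences are within replicate scatter. Report the mix alongside the ranking, because burden depends on which resource is limiting. If the aim is to predict burden in E. coli, where ribosomes usually matter most, a polymerase-limited ranking may not transfer, so follow up the best and worst constructs with growth curves.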